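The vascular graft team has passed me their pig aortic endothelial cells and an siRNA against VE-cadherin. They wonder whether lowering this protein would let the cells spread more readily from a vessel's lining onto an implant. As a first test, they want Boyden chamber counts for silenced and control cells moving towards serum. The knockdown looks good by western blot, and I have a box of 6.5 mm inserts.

My controls have to resemble a connected lining. If I trypsinise them and drop them over serum, they may cross before their VE-cadherin junctions return, and the siRNA would appear to do nothing.

So the layer comes first. I will plate around 40,000 washed cells per insert, enough for them to touch, and leave them for 12 hours with no serum in either compartment. Our endothelial supplement contains IGF1, which can suppress junction formation, so it stays out, as does insulin. Only then will I lift the inserts into 10% serum. I will fix a spare at that moment to measure early crossing, fix the rest about 6 hours later, or longer if they are slow, and calculate silenced over control.

This approach comes from melanoma cells, and endothelium may tolerate starvation poorly. I will therefore try several densities and settling times beforehand, checking survival and VE-cadherin staining. Unless the controls are healthy and outlined at their borders at transfer, equal counts will tell the team nothing about junctions.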